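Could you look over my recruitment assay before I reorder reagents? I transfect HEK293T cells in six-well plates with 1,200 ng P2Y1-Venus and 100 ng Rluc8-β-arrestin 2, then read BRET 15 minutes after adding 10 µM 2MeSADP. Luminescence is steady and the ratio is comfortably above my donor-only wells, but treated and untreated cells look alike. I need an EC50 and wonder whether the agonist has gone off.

Try much less receptor first. P2Y1 is constitutively active, and in excess it can recruit arrestin before you add anything, leaving agonist nothing to increase.

Keep arrestin at 100 ng and screen 1, 3, 10, 30, 100, 300 and 1,000 ng receptor, topping up with empty vector. At each amount, compare vehicle with 10 µM 2MeSADP and, separately, 10 µM of the inverse agonist MRS2500. A high baseline that drops with MRS2500 but barely rises with agonist means too much receptor. Measure your EC50 where the agonist gives its largest reproducible rise, probably toward the low end.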